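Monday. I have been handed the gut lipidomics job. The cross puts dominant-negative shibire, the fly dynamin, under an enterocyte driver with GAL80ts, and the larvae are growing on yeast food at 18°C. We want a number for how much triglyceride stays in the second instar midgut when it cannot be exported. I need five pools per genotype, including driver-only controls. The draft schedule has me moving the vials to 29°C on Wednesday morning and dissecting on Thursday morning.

The schedule has to change. A full day sounds good for lifting GAL80ts, but retention after this block is brief. Droplets rise within 3 hours, fill most of the posterior midgut by 6 and are strongly reduced by 24. On Thursday I could find normal or even low triglyceride. Uptake may eventually fail too, though that is untested.

I will plan on 6 hours. Since that timing rests on qualitative imaging, I will first stain with Nile red at 0, 3, 6, 9, 12 and 24 hours on our food, with shifted controls, and take the earliest time that resembles lipophorin knockdown.

The larvae can stay at 18°C until nearly the harvest stage, then go onto prewarmed food. I must stagger the shifts so that the last pool dissected is induced no longer than the first. Spare guts will give me total triglyceride for scaling the internal standard, and I will normalise to polar lipid.

I will also stain siblings at harvest. If droplets are sparse, I should look earlier before trying longer.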